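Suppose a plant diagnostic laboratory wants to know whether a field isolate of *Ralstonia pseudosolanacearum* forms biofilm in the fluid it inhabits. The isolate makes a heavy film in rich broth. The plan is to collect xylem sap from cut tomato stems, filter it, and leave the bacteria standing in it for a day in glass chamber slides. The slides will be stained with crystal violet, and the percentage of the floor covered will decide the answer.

A nearly empty slide would not settle this question. In still tomato sap, *Ralstonia* can form only microcolonies on bare glass and poor biofilm on PVC, despite forming thick biofilm in broth. The surface is one limit. For the one strain in which the effect is known, coating glass with a carboxymethyl cellulose (CMC)–dopamine conjugate raises stained coverage about sixfold in the same sap.

Begin by comparing the isolate in filtered sap and rich broth in bare chambers, measuring growth as well. Ample biofilm in sap makes coating unnecessary. If there is little, allow about a week to prepare coated glass.

Dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. Activate for 15 minutes with one molar equivalent of DMTMM, add 0.7 equivalents of dopamine hydrochloride, and stir for a day in darkness at room temperature. Dialyze for two days against 1% NaCl and three against water. Freeze-dry, store at −20°C, and check bound dopamine at 280 nm.

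Redissolve the product in water at 20 mg/mL and add 20 µL of 1 M NaOH per mL. Coat the glass overnight at 37°C and rinse three times with water. Calcofluor White staining or a reduced water contact angle confirms the layer.

Inoculate sap at OD600 0.1 on coated and bare glass side by side. Give each condition a cell-free blank, because any dye retained by the coating would exaggerate its benefit. After 24 hours at 28°C, remove the liquid, stain with 1% crystal violet for 25 minutes, and wash three times. Average coverage over at least ten fields per condition and subtract the matching blank.

Adopt the coating for this isolate if corrected coverage rises. If it does not, examine nutrients, time and flow before concluding that the isolate forms no biofilm in sap.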